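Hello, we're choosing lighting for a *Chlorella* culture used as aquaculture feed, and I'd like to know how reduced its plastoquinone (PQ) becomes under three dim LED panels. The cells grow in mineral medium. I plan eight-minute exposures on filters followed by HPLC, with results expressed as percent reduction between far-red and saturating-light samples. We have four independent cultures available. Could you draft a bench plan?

Spend your first run finding out whether a panel can exceed the saturating sample. In one photoautotrophic, CO₂-supplemented *Chlamydomonas* strain on filters, five minutes of weak white light favoring photosystem II reduces around two-thirds of total PQ. The 30-second reference manages only about half, even with plastoquinol (PQH₂) oxidation inhibited by DBMIB. Whether that carries over to *Chlorella* isn't established.

1. Load two glass-fiber filters from each culture, keeping handling times the same. The *Chlamydomonas* method uses 10–15 million cells per filter.
2. Give one 30 seconds of white light at 2,000 µmol photons m⁻² s⁻¹. Give its partner the full eight minutes under your most reducing panel.
3. Grind each promptly in dry ice-cold ethyl acetate while it is still illuminated.
4. Run aliquots with and without 5 mM NaBH₄, which converts all PQ to PQH₂. Untreated PQH₂ divided by treated PQH₂ is the reduced fraction, F.
5. Compare partners. If the panel consistently gives the higher F, saturation does not mark your upper limit.
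6. For the main experiment, run all three panels, the saturating reference (F_red), and a filter given ten minutes of far-red above 700 nm at 50 µmol m⁻² s⁻¹ (F_ox).
7. Calculate 100 × (F − F_ox)/(F_red − F_ox) and leave it uncapped, since capping could make different panels look identical. If you see overshoot, try presenting F first.

Is this sure to work? You can rely on F being independent of the references, and on an uncapped index preserving differences that capping erases. Leading with F is only a first remedy to try, because it combines stored PQ with the PQ serving photosynthesis and won't give you the latter's reduction alone. Book the paired run now, and save both numbers for every panel.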